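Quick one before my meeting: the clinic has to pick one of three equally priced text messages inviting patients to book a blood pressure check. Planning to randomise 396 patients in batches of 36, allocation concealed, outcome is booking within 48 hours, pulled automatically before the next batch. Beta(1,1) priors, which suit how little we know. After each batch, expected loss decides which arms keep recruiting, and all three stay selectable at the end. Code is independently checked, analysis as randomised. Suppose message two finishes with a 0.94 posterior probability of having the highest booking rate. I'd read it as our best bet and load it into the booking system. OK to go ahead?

Each patient receives one text and has 48 hours to act on it. Because outcomes are pulled before the next batch, slow responders are not counted as failures while their window is still open. A message could prompt earlier bookings without raising eventual attendance, but prompt booking is the stated outcome and a sensible target for an invitation.

Adaptive recruitment might seem to undermine the 0.94. However, when allocation depends only on recorded outcomes, the posterior needs no correction for repeated looks, given the model and priors. An arm that stops recruiting after an unlucky start keeps its wide uncertainty and remains selectable, so that uncertainty is included in the final probability. The flat priors carry the weight of only about two patients per arm.

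Timing deserves a little more thought. Eleven batches will take roughly three weeks or more, and a patient texted on a Friday may behave differently from one texted on a Monday. Arms recruiting together share those conditions, although an arm that stops early is compared partly across different periods. That could matter if appointment availability or the patient mix shifted sharply, but nothing described suggests such a shift over this short period.

The remaining risk is overreading the result. A 0.94 probability of being best does not mean the advantage is large, and the winner's observed lead may be somewhat flattering. Neither point changes the choice. The clinic must pick one message, the costs are equal, and even if message two is not the best, it is unlikely to be far behind.

I would go ahead as planned and load message two if that is the result. I am confident that calling it the best bet is the right reading, with about a 6% chance under the model that another message is better.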